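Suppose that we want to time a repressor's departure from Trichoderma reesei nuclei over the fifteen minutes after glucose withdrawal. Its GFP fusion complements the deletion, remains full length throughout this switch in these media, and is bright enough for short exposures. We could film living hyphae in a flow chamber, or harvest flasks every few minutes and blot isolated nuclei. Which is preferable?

Filming relies on a durable label to represent its partner, an arrangement that can mislead when the label is left behind. With an activator in this fungus, the factor can be degraded while its GFP survives, apparently inside the nucleus. Steady fluorescence then hides a decline, and only by separating fusion from free GFP on time-matched blots can one claim that the factor remains.

That error requires the fusion to come apart. This one stays whole under the very conditions proposed, so the fluorescence belongs to intact repressor.

Choose filming, which follows individual nuclei and avoids redistribution during their isolation. Record a baseline, change the medium, and take unsaturated images about every thirty seconds. Apply the ordinary background and bleaching corrections, and read the departure time from the nuclear intensity curve.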